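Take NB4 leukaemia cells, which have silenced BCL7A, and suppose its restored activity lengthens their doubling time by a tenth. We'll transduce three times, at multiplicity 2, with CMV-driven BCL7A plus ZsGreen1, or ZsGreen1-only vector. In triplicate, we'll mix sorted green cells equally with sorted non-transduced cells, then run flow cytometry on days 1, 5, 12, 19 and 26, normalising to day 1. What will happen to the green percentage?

Let's turn the doubling time into a competition. For every doubling of the non-transduced cells, the BCL7A cells manage 1/1.1, losing about 0.09 of a doubling. If we assume NB4 doubles in roughly 36 hours, days 1 to 26 allow about 17 doublings. The deficit is then 1.5 doublings, leaving a green to non-green ratio of about 0.35.

Could expression burden produce the same decline? The ZsGreen1-only cells share the transduction, sorting, promoter and fluorescent protein, so they measure most of that cost. BCL7A adds one small protein, and its synthesis alone would have to cut growth by about 9% to mimic the effect. That is unlikely, particularly as CMV is often only moderately active in blood cell lines.

We should also consider CMV silencing, which would turn green cells dark without any growth disadvantage. Some drift is plausible over four weeks, but repeated transduction should give many cells several copies, and the control would reveal the loss. Silencing would have to be rapid and extensive to obscure a nearly threefold shift in the ratio.

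We therefore expect the BCL7A mixture to fall steadily from 50% green to roughly 46% on day 5, 39% on day 12, 32% on day 19 and 26% on day 26. Normalised to day 1, that is about 0.92, 0.77, 0.64 and 0.52. With 24-hour doubling, the endpoint would be nearer 17% green. Provided the cultures stay in exponential growth, they should separate clearly from the ZsGreen1-only mixtures, which should remain near 50% or drift slightly down.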